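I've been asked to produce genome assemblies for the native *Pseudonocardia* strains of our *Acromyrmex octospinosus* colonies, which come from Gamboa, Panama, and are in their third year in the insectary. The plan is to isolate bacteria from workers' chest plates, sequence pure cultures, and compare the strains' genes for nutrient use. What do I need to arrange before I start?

My first question is whether insectary ants will still have the bacteria I want. Captive fungus farmers can carry Actinobacteria that are not found on wild workers' plates, as *Mycetomoellerius zeteki* does with *Amycolatopsis*. If I were listing a species' natural associates, or working on a genus whose strains might be unstable, I would need field workers.

But these are Panamanian *Acromyrmex*, whose native strains resist replacement, and those strains are all I am after. The captive colonies are a reasonable source. Culturing suits the job too, since I need clean genomes and am making no claim about abundance.

The work goes as follows.

1. I'll pick several workers with a visible white coating from each colony, keeping the colonies separate so that every isolate has a known origin.

2. I'll scrape the chest plates with a sterile needle and spread the material on chitin agar containing an antifungal. An uninoculated dish will serve as a check on the medium.

3. I'll incubate at room temperature, allowing several weeks because these bacteria grow slowly, and restreak likely colonies until they are pure.

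4. I'll identify each isolate by 16S sequencing. Other bacteria can join the native strain on an ant, and appearance on agar is not enough to tell them apart.

5. I'll freeze glycerol stocks of the confirmed *Pseudonocardia*, then grow enough of each to extract high-molecular-weight DNA.

6. I'll sequence and assemble the genomes and check them for completeness and contamination. All will go through the same annotation pipeline, so that differences in nutrient-use genes do not simply reflect different software.

This question needs no collecting trip. I'll pour the agar this week and isolate from the colonies we have.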